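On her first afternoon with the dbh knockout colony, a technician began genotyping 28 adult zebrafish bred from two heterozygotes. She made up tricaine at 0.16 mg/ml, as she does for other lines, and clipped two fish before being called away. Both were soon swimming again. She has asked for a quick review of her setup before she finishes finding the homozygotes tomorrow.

Both parents were carriers, so roughly a quarter of this tank should be dbh−/−, and her bath often kills such adults. Two smooth recoveries offer little comfort, since more likely than not neither fish was homozygous.

Every remaining fish should receive 0.08 mg/ml, which the mutants survive. She can dilute 3 ml of buffered 4 mg/ml stock to 150 ml with system water, accept slower induction and clip only once the pinch response has gone. Because this value reflects one lab's practice, she should recheck all clipped fish, including today's pair, and genotype any that die.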